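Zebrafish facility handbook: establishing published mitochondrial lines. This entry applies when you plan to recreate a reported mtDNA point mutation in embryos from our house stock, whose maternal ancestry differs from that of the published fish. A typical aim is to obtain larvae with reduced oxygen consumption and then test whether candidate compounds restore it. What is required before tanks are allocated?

Compare the whole mtDNA coding region of your intended mothers with that of the published mutant before editing anything.

1. Include every mitochondrial gene, because a correct target site does not guarantee the phenotype. Fly CoI T300I is lethal at 29 °C with CoIII leucine 109 and healthy with proline. The proline may preserve binding of the lipid cardiolipin, or it may help the enzyme fold or assemble.

2. Do not accept good health in place of sequence. The two fly variants look alike until the mutation is added, and a fish variant could be equally inconspicuous.

3. If the sequences differ, try females from the published maternal line, or the nearest match. This gives the best chance of retaining any partner the allele needs.

4. Breed through those females, since fathers will not supply the mtDNA.

5. Confirm the edit and its load, and use controls of the same nuclear background, so that the comparison is fair.

6. If a match cannot be confirmed, measure respiration in a few clutches, alongside the published line where available. Request screening tanks only after those larvae show the defect.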